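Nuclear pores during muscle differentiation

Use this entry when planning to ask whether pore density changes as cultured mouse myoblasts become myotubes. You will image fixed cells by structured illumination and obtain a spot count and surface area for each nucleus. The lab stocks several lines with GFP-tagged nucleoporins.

Most people would pick the best-looking line for each stage. In fixed fission yeast, however, counts differ with the nucleoporin tagged. That isn't established in mouse cells, so take these precautions.

1. Use one line throughout, since switching markers could imitate differentiation.
2. Divide densities by the same experiment's mean myoblast density, giving each replicate its own baseline.
3. Measure total nuclear fluorescence per surface area in unreconstructed images, because crowded pores get undercounted. When counts alone decline, record a counting change and do not call it pore loss.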